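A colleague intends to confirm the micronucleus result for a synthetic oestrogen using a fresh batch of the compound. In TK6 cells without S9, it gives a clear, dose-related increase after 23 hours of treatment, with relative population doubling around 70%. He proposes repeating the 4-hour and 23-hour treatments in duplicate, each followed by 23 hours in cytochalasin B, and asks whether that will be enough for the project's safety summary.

An oestrogen in TK6 cells brings oestradiol to mind. That hormone slips through the 4-hour and 23-hour treatments and shows up, from 40 µM, after a 48-hour treatment with 23 hours of recovery in cytochalasin B. The extra arm protects against a mistaken negative for oestradiol, and is worth running for another negative compound when there is specific evidence of a delayed effect.

His compound, however, produces micronuclei after 23 hours, well within the cytotoxicity limit. The ordinary schedule already sees it, and repeating that schedule is the direct way to confirm the finding.

He should use concentrations that bracket the active range, include solvent and positive controls, and score at least 2,000 binucleated cells per concentration on coded slides. Cell counts from parallel cultures without cytochalasin B will show whether relative population doubling again stays above about 50%.

The plan can go ahead as written. If the fresh batch reproduces the increase, he should enter the compound in the summary as positive in vitro.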